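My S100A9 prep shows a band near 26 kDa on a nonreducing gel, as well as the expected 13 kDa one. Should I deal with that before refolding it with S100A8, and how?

Yes, but you can do it as part of the refold. The band is almost certainly a disulfide-linked S100A9 homodimer, since the human protein has a single cysteine, Cys3, that oxidizes readily. Left linked, it can lower your yield of proper heterodimer.

1. Run the sample with and without fresh 100 mM DTT, heated at 95 °C for five minutes. Leave an empty lane between them, because reductant diffuses. If the band collapses to 13 kDa, you have your answer.

2. Denature each subunit in 6 M guanidine hydrochloride or fresh 8 M urea, with 20 mM Tris at pH 8.0 and 10 mM DTT, for an hour at room temperature. TCEP at 5 mM is a good alternative if the samples will sit longer.

3. Mix the subunits in equimolar amounts at about 0.2 to 0.5 mg/mL total. Use each protein's own extinction coefficient, since excess subunit will form homodimers.

4. Dialyze at 4 °C against 20 mM HEPES at pH 8.0 with 5 mM DTT, through three changes, adding the DTT fresh each time. Leave out calcium, which promotes tetramers.

5. Spin out any precipitate, then run anion exchange followed by size exclusion, still with reductant. Rely on the ion exchange to remove homodimers, which are too close to the heterodimer in size to separate well. Pool fractions containing both subunits, at about 11 and 13 kDa.

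If the band survives reduction, or your construct already lacks the cysteine, suspect a copurifying protein, particularly free GST if you cleaved a GST fusion. An S100A9 blot or mass spectrometry will distinguish that from a stubborn dimer. A faint contaminant will probably disappear during purification, but remove a strong one first.

For future nonreducing gels, remove the DTT and add 20 mM iodoacetamide before heating so that dimers cannot form in the tube. If oxidation keeps returning, S100A9 C3S with S100A8 C42S is widely used for metal binding and growth assays.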